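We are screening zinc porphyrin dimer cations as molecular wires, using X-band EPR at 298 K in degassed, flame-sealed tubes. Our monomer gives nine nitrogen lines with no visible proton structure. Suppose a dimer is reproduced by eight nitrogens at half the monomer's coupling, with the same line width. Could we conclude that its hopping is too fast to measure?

Most people would ask about oxygen broadening, but your sealed, degassed tubes cover that.

Look instead at the part of the model you impose without testing. Its error gets passed into whatever you infer, sometimes with an excellent fit. In animal tracking, assuming bell-shaped scatter makes a model explain stray frames as changes of behaviour, so it reports far too much switching.

You are imposing a width that contains unresolved proton couplings. Hopping averages these and narrows the lines, while a finite hopping rate broadens them. The two can probably cancel, so you might call a measurable rate immeasurably fast and overrate your wire.

So no: that fit shows neither fast-limit exchange nor negligible protons, and nitrogen-only exchange simulations may still fail. Record frozen-solution ¹H ENDOR of monomer and dimer, check that they match, and put the largest isotropic proton couplings into the exchange model. Refit the monomer's residual width using that model without exchange, so that protons aren't counted twice. Fix this width, then see which rates fit the dimer.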